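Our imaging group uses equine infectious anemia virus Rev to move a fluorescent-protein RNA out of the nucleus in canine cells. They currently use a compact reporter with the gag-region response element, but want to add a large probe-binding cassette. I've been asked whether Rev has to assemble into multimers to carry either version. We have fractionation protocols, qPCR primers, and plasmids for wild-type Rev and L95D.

The choice of mutant will decide whether this means anything. Our L95D loses nuclear localization together with self-association, so it would fail even on an RNA with little need for multimers.

1. I'll find the positions by alignment and make full-length L95D with an SV40 nuclear localization signal (NLS) just before the stop codon. It remains severely defective in association, making it the better test of dispensability, although localization recovers only partly. For cleaner attribution of a defect on the bigger RNA, I'll make E109K, which localizes normally but retains some association. Alanine at that position would leave activity intact. Wild-type Rev-NLS will control for the fusion.

2. I'll count each RNA's full exported length, including retained introns. Dependence tends to climb with length, without a universal cutoff. With the gag element it can appear by roughly a kilobase, whereas the env element can tolerate a couple. The cassette must leave the protein product and single functional response element unchanged.

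3. I'll validate the proteins in our canine line, using immunofluorescence for location and co-immunoprecipitation of two differently tagged copies for association. A short Rev-dependent control should remain active, and a long one should falter. If neither works, I'll troubleshoot the mutant.

4. I'll test several Rev doses on every transcript, with wild-type and no-Rev wells, and quantify nuclear, cytoplasmic and total RNA. Ratios alone could hide part of a defect, since unexported RNA is probably degraded.

5. I'll call a reporter dependent only if its deficit clearly exceeds the short control's. The compact version cannot answer for the enlarged one.

This approach rests on two mutants, mostly overexpressed, which is why I need the local checks. Added sequence might also bring inhibitory elements, so I can't blame length alone. Nor would preserved export prove that Rev works as a monomer.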